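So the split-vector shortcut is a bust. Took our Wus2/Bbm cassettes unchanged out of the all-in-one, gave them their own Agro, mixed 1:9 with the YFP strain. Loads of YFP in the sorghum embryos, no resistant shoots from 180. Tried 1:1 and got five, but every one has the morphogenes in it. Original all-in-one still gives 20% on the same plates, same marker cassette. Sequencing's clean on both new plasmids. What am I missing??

Most likely your helper makes too little Wus2, so check its promoter. All-in-ones often use the weak, auxin-inducible Axig1, which only needs to work in its own cell, whereas a split system needs enough Wus2 to move into the neighbours, and you can't count on Bbm travelling. That fits your only shoots being co-transformants. Early YFP shows only delivery.

Before using more embryos, rebuild the helper with the strong maize Pltp promoter driving Wus2 itself, as Pltp on Bbm alone seems insufficient. Three viral enhancers ahead of Pltp raise Wus2 further, which may also discourage helper-containing cells from regenerating. With those you can drop Bbm. Add a red fluorescent marker to track the helper.

The promoter is the likely cause but isn't proven, so retry 1:9 and 1:4 at the same total OD, alongside your current helper. At one to two weeks, look for YFP-positive somatic embryos lacking red. PCR the plants too, as some will still carry morphogenes.

Failing that, use the all-in-one with inducible Cre/lox excision. Your five plants may also segregate out the morphogenes in T1, if unlinked.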